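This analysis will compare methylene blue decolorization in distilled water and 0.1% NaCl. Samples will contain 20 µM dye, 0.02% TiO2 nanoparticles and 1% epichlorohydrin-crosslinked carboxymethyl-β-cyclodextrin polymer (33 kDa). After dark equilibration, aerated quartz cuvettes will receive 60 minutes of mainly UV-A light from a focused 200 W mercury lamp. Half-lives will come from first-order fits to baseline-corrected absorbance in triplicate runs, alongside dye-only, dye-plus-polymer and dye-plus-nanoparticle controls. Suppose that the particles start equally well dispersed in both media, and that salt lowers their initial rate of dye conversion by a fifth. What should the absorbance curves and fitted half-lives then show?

The comparison assumes that the two suspensions stay comparable during irradiation. TiO2 can oxidize the stabilizing polymer, and losing it could cause aggregation preferentially in salt, an error that would not cancel. However, there is 10 g/L of polymer against 0.2 g/L of particles. Oxidizing even a millimolar concentration of sugar units would affect only a few percent of it, leaving ample replacement for damaged surface chains. Its competition with dye for oxidants is already included in the stated initial rates.

Salt could also weaken binding of the cationic dye to the anionic polymer and alter its absorptivity. A constant proportional difference drops out of each first-order slope, and dye occupies so few binding sites that the bound fraction should change little during a run.

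Finally, the polymer could promote reduction to colorless leuco dye if oxygen ran out. Maintained aeration makes that unlikely to dominate, and any return of blue color in the dark would reveal it.

Both curves should therefore decay approximately exponentially, with the salt curve falling more slowly. Its rate constant should be about 0.8 times that in water, making its half-life about 25% longer. When half the initial absorbance remains in water, about 57% should remain in salt.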